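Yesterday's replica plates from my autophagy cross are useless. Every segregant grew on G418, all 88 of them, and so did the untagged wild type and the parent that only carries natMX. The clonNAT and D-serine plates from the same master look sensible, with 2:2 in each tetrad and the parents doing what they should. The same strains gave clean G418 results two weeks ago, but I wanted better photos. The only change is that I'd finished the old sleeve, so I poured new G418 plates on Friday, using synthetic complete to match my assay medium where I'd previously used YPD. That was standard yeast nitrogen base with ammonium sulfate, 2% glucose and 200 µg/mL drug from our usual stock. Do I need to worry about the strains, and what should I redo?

Your strains are almost certainly fine, and the likely culprit is the ammonium sulfate. G418 selects poorly in standard synthetic medium containing it, so sensitive cells can grow at 200 µg/mL. Growth of both negative controls points to the plates, and the clean segregation of the other markers argues against a mixed-up master.

Only the G418 replica needs repeating:

1. Pour YPD with 200 µg/mL G418, which is the simplest choice for scoring and photos. The genotyping plates needn't match your assay medium.
2. If you do want synthetic plates, use 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 1 g/L monosodium glutamate, your usual amino acid mix, 2% glucose, 2% agar and 200 µg/mL G418. Autoclave the agar separately. For either recipe, cool to about 55 °C before adding the drug and mix well.
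3. Replica plate from the original master, or a fresh YPD copy if it's old or overgrown. Keep the transfer light, since thick patches give background growth. Include the wild type, the natMX parent and a known kanMX strain.
4. Score and photograph after one to two days at 30 °C. The negative controls should be blank or faint, and a single kanMX locus should segregate 2:2.

To confirm the cause at the same time, streak a sensitive and a resistant strain on Friday's plates and the new ones. If the sensitive strain grows only on Friday's, that batch was the problem. If it also grows on fresh YPD with G418, suspect the stock or the dilution and make new drug solution, allowing for the potency on the bottle. Colony PCR across a cassette junction will settle any urgent genotypes meanwhile.

Keep your clonNAT and D-serine scores and the G418 results from two weeks ago, and discard Friday's batch. I'd also leave your autophagy assay medium as it is, because switching the nitrogen source can itself change TOR signaling and autophagy.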